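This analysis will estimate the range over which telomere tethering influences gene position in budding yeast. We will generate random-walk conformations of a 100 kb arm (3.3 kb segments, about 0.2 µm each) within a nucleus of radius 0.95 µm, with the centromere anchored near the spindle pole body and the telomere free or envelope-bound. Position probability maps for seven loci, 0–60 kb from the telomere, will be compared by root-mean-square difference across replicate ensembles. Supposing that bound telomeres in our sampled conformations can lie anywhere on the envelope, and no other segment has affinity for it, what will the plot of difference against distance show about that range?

Because the telomere may bind anywhere on the envelope, tethering mainly constrains its radial position, and other loci feel this only through the intervening chain. A locus 10 kb away lies roughly 0.35 µm from the telomere, and one 20 kb away roughly 0.5 µm, already half the nuclear radius. Memory of the tether should fade over that scale. Finite sampling keeps root-mean-square differences above zero, so replicates of the same condition will define the baseline. The plot will peak at the telomere, fall steeply, and tail towards baseline by 60 kb, indicating that tethering acts mainly within roughly 10–20 kb of the end in this model.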